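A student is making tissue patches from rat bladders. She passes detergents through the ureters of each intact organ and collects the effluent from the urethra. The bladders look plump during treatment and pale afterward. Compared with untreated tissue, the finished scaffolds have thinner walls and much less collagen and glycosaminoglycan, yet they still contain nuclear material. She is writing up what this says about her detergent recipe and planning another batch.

A quick verdict would wrongly condemn the recipe while overlooking the route the fluid took.

**1. Which observation matters most, and why?**

The plump appearance shows that the organs were filling. Filled bladders lose much of their matrix and hold roughly two to three times the DNA of freely draining ones. Longer detergent treatment would deepen the damage for little extra cleaning.

**2. What should she do differently?**

She should cut off each apex, feed both ureters at 3 ml/min and let the effluent fall freely from the opening. Any swelling or pooling means that the opening needs clearing or widening. Leaving the recipe unchanged at first lets her see what drainage contributes.

**3. How will she know whether it helped?**

She should find less DNA per dry weight, ideally no nuclear staining, and thickness, collagen and glycosaminoglycans close to untreated values. Checking matters because the evidence extends only to rat bladders at a single flow rate. Improvement would not prove the proposed mechanism, in which stretch injures the matrix and pooled DNA reattaches to collagen.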